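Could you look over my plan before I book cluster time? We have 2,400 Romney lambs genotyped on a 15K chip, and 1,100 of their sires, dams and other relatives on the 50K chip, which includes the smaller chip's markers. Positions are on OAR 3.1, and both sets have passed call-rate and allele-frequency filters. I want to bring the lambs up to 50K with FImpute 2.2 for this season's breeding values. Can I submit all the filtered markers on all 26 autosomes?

Make sure the two chips agree on allele coding and map positions, then submit every filtered marker as planned.

FImpute can abort a chromosome when the reference is whole-genome sequence and a few megabases contain unusually many sequence variants with few array markers. That is the reason for cutting 70–74 Mb of chromosome 10 from sequence-level runs on OAR 3.1. Your reference is the 50K chip, so there is no mass of sequence variants to reconstruct. Cutting that interval would only lose usable markers.

Build one map giving each marker's index on each chip. Check lambs against their recorded parents for opposing homozygotes, correct any pedigree errors, and supply the pedigree so that FImpute can use those close relationships. Then run all 26 autosomes.

For the usual accuracy check, take some of the youngest 50K animals out of the reference, mask them to 15K, and correlate their imputed and observed genotypes at the hidden markers. If agreement is good, go on to the breeding values.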